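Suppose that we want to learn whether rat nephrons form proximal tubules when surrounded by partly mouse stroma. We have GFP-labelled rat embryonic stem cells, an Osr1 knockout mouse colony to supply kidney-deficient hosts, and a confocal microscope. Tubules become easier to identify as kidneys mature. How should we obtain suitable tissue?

The aim invites us to wait for better material. Yet a living sample goes on changing during a wait, and may lose the very property under study. Yeast held in meiotic arrest are convenient to collect, but some mutants make good their chromosome pairing defects meanwhile, probably because DNA breaks keep forming.

Here the tempting delay is a longer pregnancy, and what it removes is the specimen itself. Rat cells build kidneys in these hosts only when they make up roughly 30–40% or more of the tail. Such embryos fail to survive beyond about E14.5, probably owing to heart defects. Dissecting near term would forfeit the rescued kidneys and might suggest that rat nephrons cannot develop in mouse surroundings.

The organ must therefore mature outside the embryo. Dissect at E13.5, eleven days after transfer into E2.5 recipients. Genotype the hosts and set kidney counts against tail chimerism from flow cytometry, so that nulls with too few rat cells are not mistaken for failures of development. Place rescued kidneys on filters in DMEM with 10% serum for five to seven days. Then stain with LTL for proximal tubules, alongside WT1 and PAX2, and check that the tubules carry GFP.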